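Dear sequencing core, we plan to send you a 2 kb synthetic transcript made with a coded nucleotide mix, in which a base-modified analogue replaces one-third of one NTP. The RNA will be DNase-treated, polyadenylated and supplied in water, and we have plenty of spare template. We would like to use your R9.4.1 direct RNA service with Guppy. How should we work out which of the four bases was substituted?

Thank you for asking before you make the RNA. You will be tracing a change back from the errors it causes, with a device that never observes one unit alone. In such a device, the error pattern reflects the reader's weaknesses as well as the sample's chemistry. An altered unit probably pushes doubtful neighbours into being miscalled.

Our pores sense about five bases at a time. Even plain RNA gives around 11% substitutions, with U the worst. If we pooled mismatches by base, either pseudouridine or biotinylated cytidine would show mainly as a rise at U, while a methylated adenosine would hardly register. You could mistake a C analogue for a U analogue, or miss an A analogue altogether.

Please therefore send several independent unmodified preparations from the same template. At each position we will calculate mismatches / (matches + mismatches) and subtract the corresponding control rate, using variation among your controls to set a noise threshold and minimum coverage. We will then rank the positions and count reference bases in the top and bottom 5%, roughly 100 sites apiece. We will report a base as the likely parent if it is enriched at the top relative to both the bottom and the transcript, provided that the enrichment holds at other cutoffs and disappears when one control is compared with another.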